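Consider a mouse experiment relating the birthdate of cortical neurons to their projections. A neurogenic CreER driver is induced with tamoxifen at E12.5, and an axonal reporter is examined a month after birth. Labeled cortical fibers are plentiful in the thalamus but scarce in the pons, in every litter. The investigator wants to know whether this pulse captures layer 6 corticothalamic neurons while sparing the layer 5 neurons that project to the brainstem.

Let N be the number of neurons of one type, p(t) the fraction recombined by induction at time t, and d(r) the probability that reporter r makes such a neuron's axon visible. The expected visible number is

V = N × p(t) × d(r).

Reading an empty pons as p ≈ 0 assumes that d is appreciable. Yet d ≈ 0 gives the same image. Averaging more mice refines the product without separating its factors, so each factor must be varied alone.

First, make p large. Use a broad, directly Cre-dependent nuclear reporter to find when brainstem-projecting neurons are abundantly tagged, and test the tracer at that time. If the pons remains empty, d is near zero, and the original absence says nothing about recombination.

Next, hold p approximately fixed by repeating the original driver, dose and timing with a reporter at another locus. Pontine axons traceable to labeled layer 5 somata establish that p exceeds zero. Continued absence with validated reporters supports real selectivity.

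Loci can also differ in how readily they recombine, so do not treat the ratio between reporters as a general correction factor.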